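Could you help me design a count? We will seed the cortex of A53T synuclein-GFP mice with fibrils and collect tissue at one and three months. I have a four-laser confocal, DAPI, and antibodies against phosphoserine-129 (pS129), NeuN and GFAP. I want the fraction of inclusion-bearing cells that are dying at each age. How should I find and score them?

Start with how a cell gets into your count, since you are measuring an injury that could also affect recognition. A signal that disappears near death leaves you studying survivors. Cultures infected with a fluorescent, cell-fusing virus show this: dying cells go dark while still attached, and the most advanced infections get scored as uninfected.

For you, the tempting entry requirement is pS129. In this line, a small minority of inclusions lack it, and their cells are often pyknotic, with condensed nuclei. The link is unexplained, but insisting on the antibody would make inclusions seem less lethal than they are.

Here GFP is the dependable starting point. With pS129 out of view, choose fields and mark intense, compact or flame-shaped deposits. Use unseeded transgenic tissue to set thresholds that reject diffuse signal and presynaptic puncta. Match deposits to nuclei in three dimensions, then record pyknosis and pS129 independently, retaining unstained cells. Alternate NeuN and GFAP between sections and give results by cell type. At three months, astrocytes may hold about nine in ten inclusions, and they outlive affected neurons by months.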